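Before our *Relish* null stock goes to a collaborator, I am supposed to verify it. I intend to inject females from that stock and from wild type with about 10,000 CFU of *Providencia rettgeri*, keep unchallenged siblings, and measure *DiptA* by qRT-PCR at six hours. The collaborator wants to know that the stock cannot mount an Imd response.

Diptericins can mislead in this infection when the aim is to see an excessive response, since they miss Pirk or Pickle loss that *Attacin D* reveals. Labs disagree on that, so for such a job I'd check my readout with a *pirk* mutant. But I'm asking whether signaling is abolished, and *DiptA* answers that well. I'll run it as planned, comparing infected with unchallenged flies in each genotype. If wild type induces strongly and the null stock barely responds, I'll ship it. If both induce strongly, I'll genotype the stock again.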